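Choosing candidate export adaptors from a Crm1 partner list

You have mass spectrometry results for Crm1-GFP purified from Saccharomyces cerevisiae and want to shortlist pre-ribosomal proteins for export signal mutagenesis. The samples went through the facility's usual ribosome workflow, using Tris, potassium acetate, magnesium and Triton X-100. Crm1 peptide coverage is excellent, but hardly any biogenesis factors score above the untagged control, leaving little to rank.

A partner list contains only the associations that survived lysis and washing. For Crm1, the usual pre-ribosome buffer can eliminate everything from 35S-containing particles onward, despite serving ordinary assembly factors well. Looser scoring cannot restore them, so repeat the purification before ranking.

1. Lyse directly in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate, protease inhibitors and 0.5% NP-40 Alternative. Keep every component. Extra Ran is not required.
2. Dilute the detergent to 0.2%, capture on anti-GFP beads for two hours at 4°C, and wash four times at that concentration.
3. Require pre-40S and pre-60S components above untagged levels before excluding any candidate. A companion RNA pulldown bound and washed in this buffer should enrich 35S, 27S and 20S.

This remedy rests on sparse, qualitative evidence, so verify it by dividing one extract between the complete formulations. Treat the resulting hits as candidates only, since coprecipitation in EDTA establishes neither direct contact nor particle integrity.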